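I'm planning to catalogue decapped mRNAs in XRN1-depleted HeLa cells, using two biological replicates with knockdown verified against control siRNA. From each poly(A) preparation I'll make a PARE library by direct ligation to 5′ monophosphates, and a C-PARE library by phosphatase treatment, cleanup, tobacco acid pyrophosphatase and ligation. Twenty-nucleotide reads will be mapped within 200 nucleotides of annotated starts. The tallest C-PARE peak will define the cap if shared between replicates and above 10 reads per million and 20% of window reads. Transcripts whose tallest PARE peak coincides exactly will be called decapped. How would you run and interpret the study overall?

Let's follow the RNA through each reagent. XRN1 siRNA preserves decapped ends, and oligo(dT) then discards molecules with very short tails. Since deadenylation often precedes decapping, we may lose many intermediates, but that narrows the catalogue without falsifying its entries.

Next, phosphatase removes existing monophosphates. If it survived cleanup, it would also strip those exposed by pyrophosphatase, but thorough extraction makes that unlikely, and we would mainly see poor yield. Capped and monophosphorylated spike-ins can check both reactions.

Pyrophosphatase cuts within the cap's triphosphate bridge, leaving a monophosphate on the same nucleotide that DCP2 exposes, so we expect no offset. Ligase has sequence and structure preferences, but both libraries present the same end, including cap-adjacent methylation. That bias could reorder neighbouring peaks, yet would rarely create an exact match from an unrelated cleavage.

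So we can proceed as planned: verify knockdown, split each intact poly(A) preparation, define caps with your thresholds, and require the PARE match in both replicates. Sequencing control-siRNA libraries would also show whether those ends rise upon XRN1 loss. We interpret matches as transcripts with a decapped, polyadenylated population. Peak heights do not give decapping rates, and a missing match may reflect deadenylation, dispersed starts or a stronger cleavage peak.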